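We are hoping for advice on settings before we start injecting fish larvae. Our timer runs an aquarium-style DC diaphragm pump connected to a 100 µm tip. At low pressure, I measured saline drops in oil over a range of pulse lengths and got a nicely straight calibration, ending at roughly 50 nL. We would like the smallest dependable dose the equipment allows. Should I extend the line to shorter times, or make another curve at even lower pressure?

I would make the next curve at the highest pressure instead. Low settings often give tidier lines and forgiving timing, but their smallest reliable dose is around twofold larger. Extrapolating will not solve that, because shots become erratic when the pump has barely enough time to push the meniscus out. A hard start probably gets past that point more reproducibly.

Keep your present tip and select full pressure for 10 ms. Record a handful of drops alongside a length standard, taking volume as π/6 times diameter cubed. Step the duration down by 1–2 ms until some triggers yield nothing or the replicates diverge, and settle on the shortest setting that remains steady. Confirm it with newly made drops. Back the pressure off if the saline jets.

You may land in the mid-twenties of nanoliters with a poorer linear fit, so keep your existing curve for larger doses. This advice comes from limited bench experience in oil. Tissue pushes back, so the larvae will need their own sweep of pressure and duration.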